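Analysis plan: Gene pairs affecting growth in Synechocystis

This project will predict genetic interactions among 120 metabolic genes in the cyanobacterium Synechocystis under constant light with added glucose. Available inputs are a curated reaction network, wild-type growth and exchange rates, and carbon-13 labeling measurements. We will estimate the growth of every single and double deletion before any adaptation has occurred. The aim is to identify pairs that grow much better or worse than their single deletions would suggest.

**Choice of objective.** The primary method will be Minimization of Metabolites Balance (MiMBl). We will not use linear or quadratic MOMA, because multiplying a reaction's coefficients by θ divides its flux by θ and changes its weight in the distance. Equivalent networks can then yield different lethal genes and substantially different lists of lethal pairs. Turnover multiplies coefficient by flux, which eliminates θ.

**Reference.** Wild-type fluxes w will be fitted to the exchange and labeling data. We will retain several equally good fits. Total-flux minimization will not be used to choose among them, since it would reintroduce scale dependence.

**Computation.**

1. Reversible reactions will become pairs of nonnegative fluxes in both w and the stoichiometric matrix S.
2. Turnover will be tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for every intracellular metabolite, with no cofactors excluded.
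3. For each mutant, we will minimize Σₘ(pₘ + nₘ) under the constraints tₘ(v) − pₘ + nₘ = tₘ(w), pₘ ≥ 0, nₘ ≥ 0, Sv = 0, the flux bounds and no flux through inactivated reactions.
4. A second optimization, confined to that optimum, will minimize Σ|vᵢ − wᵢ|/|wᵢ| across reactions active in the reference.
5. Fitness will be biomass flux relative to wild type. The interaction score will be double-mutant fitness minus the product of the single-mutant fitnesses.

**Quality control.** A copy of the network will have selected reactions multiplied by 10 or 100, with bounds and references divided to match. It must reproduce growth and optimal distance. Concurrent forward and reverse flux will be removed with binary direction constraints where it inflates turnover. We will report the growth interval at the optimal distance and flag calls that vary between references.

**Interpretation.** Growth-maximizing flux balance analysis, which needs no scaling correction, will run in parallel. MiMBl may find more interactions at the cost of more false calls, although support for this is limited to yeast. We will therefore construct a sample of predicted pairs. Both methods are expected to miss most real interactions, so a score near zero will not rule one out.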